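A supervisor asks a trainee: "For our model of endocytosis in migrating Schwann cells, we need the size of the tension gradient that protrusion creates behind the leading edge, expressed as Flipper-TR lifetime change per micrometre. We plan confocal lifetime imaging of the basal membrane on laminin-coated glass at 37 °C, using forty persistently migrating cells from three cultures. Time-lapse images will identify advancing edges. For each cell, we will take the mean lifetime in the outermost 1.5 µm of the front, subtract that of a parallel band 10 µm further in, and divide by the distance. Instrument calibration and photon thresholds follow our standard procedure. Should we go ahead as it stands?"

The subtraction gives the units we need, but it attributes the whole difference between the bands to protrusion. Calibration and photon thresholds should handle instrument offsets and unreliable fits at the dim edge, while subtracting within each cell removes uniform differences between cultures. Forty cells from three cultures is reasonable for a first estimate, and the time-lapse images establish that the edges are advancing.

However, the outer band is also a cell margin, whether or not it advances. A lamellipodium is only about 100 to 200 nm thick, well below confocal axial resolution, so its signal includes both the upper and basal membranes. Ten micrometres inward, the thicker cell contributes a different mixture, potentially including labelled vesicles. The bands also differ in their adhesion to laminin and cortical attachment, and possibly in lipid composition. Because Flipper-TR reports lipid packing, these differences could produce a lifetime gradient behind a completely stationary edge. We have no grounds for assuming that this background is small, since tension-related shifts are often only tenths of a nanosecond. Imaging more advancing edges would just measure the combined effect more precisely.

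We therefore need a margin with similar geometry that is not protruding. The rear is a poor match because it is retracting and usually thicker, and actin inhibitors would alter the cortex and tension in the inner band too. Naturally paused, still-spread fronts are the closest reference, and our time-lapse imaging can already identify them.

As it stands, we run a real risk of putting an ordinary edge-to-interior difference into the model as an effect of protrusion. I would measure the same two bands during both advance and pauses, in the same cells where possible, and use the advancing slope minus the paused slope as our estimate of the protrusion-associated lifetime gradient.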